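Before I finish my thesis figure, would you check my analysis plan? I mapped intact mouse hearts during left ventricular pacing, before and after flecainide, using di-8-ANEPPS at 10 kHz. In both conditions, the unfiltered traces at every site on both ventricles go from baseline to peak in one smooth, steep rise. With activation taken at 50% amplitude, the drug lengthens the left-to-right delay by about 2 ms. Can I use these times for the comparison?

Yes, go ahead with the 50% times. That criterion misleads when right ventricular upstrokes have a fast rise and then a slow phase, probably from the underlying septum, because the added height shifts the crossing later. Your traces rise in one sweep everywhere, with and without the drug, and your dye and sampling are quick enough to have revealed a second phase. Half-amplitude timing is accurate for such signals. Use the same sites and pacing rate in both conditions, calculate each heart's change in delay, and report the mean change with its confidence interval.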